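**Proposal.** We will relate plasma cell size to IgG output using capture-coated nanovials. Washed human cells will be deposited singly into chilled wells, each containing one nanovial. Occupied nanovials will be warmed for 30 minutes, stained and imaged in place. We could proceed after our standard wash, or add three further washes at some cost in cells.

**Review.** Assigning a mobile product to the nearest cell can credit the wrong one. In plant roots, fluorescent reporter protein can seep into adjacent cells and mimic gene activity there. Likewise, plasma cells loaded in bulk label each other's nanovials, even on ice. They require about 25 µg/mL soluble anti-IgG, added first and removed before a 30-minute warm capture.

Such exchange needs a liquid path between one cell and another's nanovial. Here, well walls separate them throughout, so IgG released during loading can only reach its maker's nanovial. Use the standard wash, keep the cells that extra washing would lose, and proceed without blocker.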